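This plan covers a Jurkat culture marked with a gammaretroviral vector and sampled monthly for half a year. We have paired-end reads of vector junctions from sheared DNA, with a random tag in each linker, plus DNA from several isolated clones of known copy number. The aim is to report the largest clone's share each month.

Most analysts would begin with BLAT at 95% identity, but one flank that differs from the reference can then erase an entire clone, even the largest. We will use BWA-MEM without that cutoff, filtering on mapping quality and an exact match of the first three genomic bases. Because published evidence is narrow, we will confirm that every isolated clone yields its expected number of sites. Shares will be each site's distinct tags divided by the total across sites, since shear-length counts understate dominant clones even after correction.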